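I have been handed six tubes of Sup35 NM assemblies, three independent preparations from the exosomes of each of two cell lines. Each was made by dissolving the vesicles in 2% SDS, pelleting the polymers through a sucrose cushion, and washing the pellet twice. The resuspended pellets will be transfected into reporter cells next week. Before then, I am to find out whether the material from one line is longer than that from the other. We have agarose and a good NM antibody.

My first thought is semi-denaturing agarose electrophoresis, or SDD-AGE. Could it miss anything that matters here?

It could if I were comparing whole exosomes. They can carry small oligomers that fall apart in SDS or resolve poorly in agarose, so different cargoes can give similar lanes. That job would call for 0.005% glutaraldehyde for 15 minutes at 37°C before any detergent, followed by SDS-PAGE and blotting, with vesicles carrying only soluble NM as a control.

But these tubes hold washed pellets from an SDS extraction. Fragile assemblies have dissolved, and small species left with the supernatant. The pellets are also what the reporter cells will receive. I am comparing long SDS-resistant polymers, so SDD-AGE fits, and cross-linking would add nothing.

1. I will boil a small aliquot of each in SDS and immunoblot dilutions, so that I can load equal NM. This deserves the most care, because a heavier load can make a smear seem to reach higher.
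2. I will cast a 1.5% agarose gel in TAE with 0.1% SDS.
3. I will incubate the matched samples in loading buffer with 2% SDS for ten minutes at room temperature. One extra, boiled aliquot will mark the monomer position.
4. I will run all six together at about 3 V/cm in TAE with 0.1% SDS, keeping the gel cool.
5. I will transfer to nitrocellulose by capillary blotting and probe for NM.
6. Using an unsaturated exposure, I will subtract background and find the migration distance that divides each polymer smear's signal in half.

If one line's smears consistently migrate less far, by more than the variation among its preparations, I will report that its SDS-resistant polymers are larger. That will be a relative size, since this gel cannot count subunits.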